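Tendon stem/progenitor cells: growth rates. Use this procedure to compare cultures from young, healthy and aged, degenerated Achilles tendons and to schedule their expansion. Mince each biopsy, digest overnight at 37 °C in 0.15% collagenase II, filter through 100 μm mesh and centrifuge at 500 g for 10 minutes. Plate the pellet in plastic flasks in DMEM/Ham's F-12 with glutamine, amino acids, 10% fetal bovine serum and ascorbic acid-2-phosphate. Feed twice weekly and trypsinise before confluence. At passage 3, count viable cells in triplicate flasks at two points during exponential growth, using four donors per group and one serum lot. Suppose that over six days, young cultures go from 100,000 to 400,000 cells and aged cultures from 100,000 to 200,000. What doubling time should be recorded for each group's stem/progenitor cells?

Digestion releases tendon-lineage cells together with blood and vascular cells, and filtration and pelleting do not separate them. However, red cells and lymphocytes are lost with feeding, macrophages barely divide and resist trypsin, and endothelial cells compete poorly without their growth supplements. To explain the difference, nondividing contaminants would have to make up two-thirds of the aged starting count, since 33,000 cells quadrupling alongside 67,000 static cells gives about 200,000. That is implausible by passage 3.

Some cells also stay behind in undigested matrix or fail to attach, while passaging favours proliferative cells. The result is the usual operationally defined stem/progenitor culture, which can include more committed tendon cells. Any cells that senesce or die lower its net growth, but that belongs in a figure used to compare cultures and schedule expansion. Because both counts are taken during exponential growth, plating losses and lag do not enter the calculation.

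Young cultures increase fourfold, making two doublings in six days, and aged cultures increase twofold, making one. The values to record are 3 days (72 hours) for young and 6 days (144 hours) for aged, degenerated tendon, as passage 3 population doubling times. Aged cultures need about twice as long for the same expansion.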